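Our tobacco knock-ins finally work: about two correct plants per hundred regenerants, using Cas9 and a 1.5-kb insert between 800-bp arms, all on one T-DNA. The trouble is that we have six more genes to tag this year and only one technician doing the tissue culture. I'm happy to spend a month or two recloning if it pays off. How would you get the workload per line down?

I'd spend the recloning time making the knock-in itself selectable, so your technician mostly handles shoots that are already likely to be right. At 2%, you need about 150 regenerants per gene for a 95% chance of one hit, or 900 for all six.

For C-terminal tags, build one modular donor carrying the tag, a 2A peptide and promoterless nptII, keeping your 800-bp arms. Put a different marker on the T-DNA for ordinary selection, and keep strong Pol II promoters away from the donor to limit escapes. Start at about 50 mg/L kanamycin and run a kill curve, since native promoters are often weak. The catches are that the gene must be expressed in callus and young shoots, the longer insert may cost some efficiency, and 2A leaves a short tail on your protein.

While recloning, try a U6 promoter outside the right arm, reading back into the donor, with guide sites flanking the whole module. This can raise knock-in severalfold, perhaps by opening the duplex. The better end may vary by locus, so compare it with left-end forward and promoterless versions in three leaf infiltrations, using an intron-containing, in-frame reporter. Staggered-cutting vCas9 and piggyBac donor tethering can add more, though the gains don't multiply.

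For genes that are silent in culture or can't tolerate the 2A tail, I'd use the best of those designs without nptII, or put the existing donor on a bean yellow dwarf virus replicon. A replicon often raises targeting severalfold, although Rep can hurt regeneration. Intron-containing Cas9 is a worthwhile addition if your cutting is mediocre. Either way, test three guides per gene by leaf infiltration and take the best one cutting within about 20 bp of the insertion site. Check both homeologues, and make sure the edit destroys the target.

Whatever you build, screen before rooting. Pool scraps from eight to ten shoots for junction PCR, with one primer outside the arm, and carry forward only individual positives. Your existing knock-in, diluted tenfold with wild-type DNA, will show whether pooling is sensitive enough. Confirm both junctions by sequencing and stop at two or three independent lines.

Pilot the new vector on the gene that already works, alongside the old construct, and compare hands-on hours per correct plant. Meanwhile, start one or two new genes with the current system and pooled screening, so the year doesn't depend on the redesign.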